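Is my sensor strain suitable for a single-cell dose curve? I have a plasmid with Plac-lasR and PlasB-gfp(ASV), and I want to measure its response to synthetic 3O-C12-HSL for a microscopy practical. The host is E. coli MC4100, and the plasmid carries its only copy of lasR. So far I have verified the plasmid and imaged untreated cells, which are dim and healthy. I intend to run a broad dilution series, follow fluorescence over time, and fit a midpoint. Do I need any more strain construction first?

Go straight to the dilution series with the strain you have. Supplying LasR from this kind of plasmid is standard practice in your host.

The reason people sometimes insist on chromosomal lasR is that Plac-lasR can give no detectable activity in Pseudomonas aeruginosa. There, deleting the native gene can leave a sensor blind, so a ΔlasI host retaining lasR is preferred until complementation is shown. Even in that species the evidence is mixed, and each combination needs checking. You are using E. coli, where the lac promoter works. MC4100 also lacks the lac repressor, so you need no IPTG, and it makes no 3O-C12-HSL of its own.

The ordinary procedure will do.

1. Grow uninduced cells to exponential phase with the antibiotic that maintains the plasmid.

2. Split them among log-spaced concentrations from about 1 nM to 10 µM and a solvent-only control. Keep the solvent concentration equal throughout. A rise above the control confirms that your own stock works as part of the same run.

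3. Image at regular intervals with fixed illumination and exposure. Follow the first run for about six hours, keeping cells growing, and choose an endpoint that suits both low and high doses.

4. Segment the cells, subtract background, and set an ON threshold from the solvent control. Report both mean intensity and fraction ON, since the fraction usually reaches its ceiling first.

5. Record growth at each concentration, because division dilutes GFP.

6. Check that the highest doses form a plateau, and extend the series downward if 1 nM already gives a strong response. Add concentrations around the halfway point and fit F = baseline + amplitude·c^n/(K^n + c^n), where c is concentration, K is the midpoint and n describes steepness.

Repeat with independent cultures, then give your class a handful of doses spanning the curve you measured.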